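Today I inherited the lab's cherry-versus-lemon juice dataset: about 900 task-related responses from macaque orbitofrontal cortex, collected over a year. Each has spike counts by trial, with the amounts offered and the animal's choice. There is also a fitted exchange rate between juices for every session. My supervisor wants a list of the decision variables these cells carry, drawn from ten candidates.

I could match clusters to variables and take the top score, but that list would probably be too short. Correlated candidates have neighbouring centres, changing exchange rates smear the clusters, and chance correction penalises even genuine additions. I might recover only half. I need separate answers for how many and which ones.

1. I'll average responses by trial type and pool only sessions with identical types and similar exchange rates, splitting bimodal groups and dropping outliers.
2. I'll centre responses and candidates and scale them to unit length. The candidates' dot products then give their correlations, showing me likely mergers.
3. Since cells may encode with either sign, I'll add each response's negative.
4. Spherical k-means at even and odd cluster counts gives partitions U. Assigning responses to the nearest signed variable by cosine similarity gives V for each subset.
5. I'll calculate adjusted mutual information, AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), using mutual information MI, its chance expectation E[MI] and entropy H. Pools get averaged with weights proportional to size.
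6. I'll inspect the full grid and jackknife it. I'm deciding now to exclude two-cluster solutions, which mirroring alone could produce.
7. I'll tabulate the best subset at every size and mark variables recurring across pools.

The crucial step is setting the list's length. For that I'll use regression, admitting variables while each explains at least another 5% of responses, then compare its selection with the AMI winner of that size. The AMI peak goes in as a conservative count.

My guess of half rests on little evidence, so I'll simulate known variables with our correlations, noise and session variability and count how many come back. I'll also check that nearest-neighbour angles are smaller than in random data. Without real clusters, I can't call these cell classes.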